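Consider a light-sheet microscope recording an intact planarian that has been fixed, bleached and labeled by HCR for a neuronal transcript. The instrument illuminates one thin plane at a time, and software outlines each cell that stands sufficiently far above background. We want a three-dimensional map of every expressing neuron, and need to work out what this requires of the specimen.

Most people would first try proteinase K. However, detection requires two things: reagents must reach a cell, and that cell must end up bright. Digestion mainly supplies the first. DEEP-Clear S1 supplies both, possibly by loosening tissue, so apply it after bleaching for 30 minutes at 37°C. Added digestion contributes nothing. Next, signal must survive processing. Room-temperature probe washes give about threefold more than 37°C washes, although their lower stringency calls for a biological negative. Finally, Scale S4 extinguishes HCR fluorescence, so choose another medium, such as 80% glycerol.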